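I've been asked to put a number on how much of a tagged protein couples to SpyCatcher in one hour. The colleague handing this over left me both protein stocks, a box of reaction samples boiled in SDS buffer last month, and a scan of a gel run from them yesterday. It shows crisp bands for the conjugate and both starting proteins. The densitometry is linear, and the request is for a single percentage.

My first thought is to quantify the scan, but crisp bands can't tell me when the conjugate formed. Both partners sat together for a month, and boiling may not have stopped them permanently, perhaps because some SpyCatcher refolds. Reboiling won't break the bond, so yesterday's gel gives me only a ceiling. The evidence is slim, and although the value might be about double the truth, I have no basis for simply halving it.

So I need a new reaction, with the gel set up first. At one hour I'll add SDS buffer, heat for five minutes at 95 °C and run it straight away. I'll divide the unshifted tagged band by an equally loaded unreacted reference and subtract that ratio from one.

If we want to store samples in future, I'll keep part of this reaction for the longest intended wait and see whether it matches the fresh result within replicate scatter. I'll also denature the partners separately, mix them, and run that mixture fresh and stored. Any conjugate there must have formed after denaturation, so I'd need it to be negligible.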